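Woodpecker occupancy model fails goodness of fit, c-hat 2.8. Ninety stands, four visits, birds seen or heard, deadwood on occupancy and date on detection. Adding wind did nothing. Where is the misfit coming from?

My best bet is that detection varies among stands, because those with several birds or a nest yield records far more often than those at a territory's edge. Try deadwood and stand area on detection, then a Royle-Nichols model (occuRN in unmarked).

To check, compare observed and expected detection histories. Too many 1111s alongside too many single detections supports that explanation. Runs such as 1100 or 0011 suggest movement, seasonal drumming or visits too close together, so try quadratic date, a shorter season or pooling adjacent visits. Single detections concentrated under one surveyor call for an observer effect and an identification check. If the singles are mostly birds only heard, sound may be carrying from neighbouring stands, so try a false-positive model (occuFP), coding sightings and sounds pinpointed inside the stand as certain and the rest as uncertain.

If one or two rare histories drive the statistic, check those field sheets. If nothing helps, use QAIC and multiply standard errors by 1.67, the square root of 2.8.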